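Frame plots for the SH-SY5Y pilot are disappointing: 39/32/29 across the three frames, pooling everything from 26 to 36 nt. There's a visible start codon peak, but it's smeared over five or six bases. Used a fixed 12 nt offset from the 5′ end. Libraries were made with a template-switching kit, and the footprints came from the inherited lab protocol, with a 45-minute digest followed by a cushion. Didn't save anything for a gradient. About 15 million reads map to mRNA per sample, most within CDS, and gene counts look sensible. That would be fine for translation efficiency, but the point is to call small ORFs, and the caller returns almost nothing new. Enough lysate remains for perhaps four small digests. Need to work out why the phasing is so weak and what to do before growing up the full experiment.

My first suspect is the analysis, since one offset across 26 to 36 nt would smear both the start peak and the frame. Template switching can also add untemplated bases, and poly(A) tailing, if the kit uses it, makes the 3′ end ambiguous. Before touching the lysate, I'll check the kit's trimming rules and 5′ soft clipping, then plot frame and start codon profiles for each length, from both ends. If some lengths reach about 60% in one frame, I'll give those their own offsets and rerun the caller.

If every length stays flat, incomplete trimming by the nuclease is next, especially if most reads exceed 31 nt. I need to check which enzyme the protocol uses, because MNase phases poorly even when it works well. I'd spend three aliquots on RNase I at one, three and nine times the usual dose (starting from a published dose if switching enzymes), holding RNA input and time constant and cutting 26 to 34 nt. The fourth stays in reserve.

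Splitting the middle digest's footprints between the kit and a ligation method will show whether the kit is blurring the ends. A million CDS reads each is plenty to judge. I'll scale up only once I have a tight 28 to 30 nt peak, ideally 70% in frame, and recovery of known uORFs.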